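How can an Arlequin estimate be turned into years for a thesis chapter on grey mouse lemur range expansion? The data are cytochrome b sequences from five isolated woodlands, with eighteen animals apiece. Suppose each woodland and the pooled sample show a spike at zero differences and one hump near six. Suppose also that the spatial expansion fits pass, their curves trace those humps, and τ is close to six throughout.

Lineages separating during an expansion t generations ago each accumulate about μLt mutations, where μ is the rate per nucleotide per generation and L is sequence length. Their differences therefore cluster near τ = 2μLt. With generation time g in years, the age is τg/(2μL).

This misleads in structured grey mouse lemurs with two nonzero peaks, where the fit passes but τ tracks only the dominant one. Here the curves capture the sole hump everywhere, and the zero spike is expected. Substitute τ ≈ 6 and report a provisional, model-based age, with a range across plausible mutation rates.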